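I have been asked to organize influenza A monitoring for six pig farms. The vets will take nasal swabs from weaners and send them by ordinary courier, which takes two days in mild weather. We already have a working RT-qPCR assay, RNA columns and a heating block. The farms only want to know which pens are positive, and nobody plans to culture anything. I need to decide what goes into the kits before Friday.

I should send out tubes already holding 1 mL of nuclease-free water with 0.4 mg/mL proteinase K. Adding enzyme here would give nasal RNases a two-day head start and mean uncapping infectious samples. The dilute enzyme keeps about two weeks at room temperature and should protect RNA for three days. On arrival I'll heat the tubes unopened, at 37°C and then 75°C for 30 minutes each, before extracting. The evidence is limited and concerns SARS-CoV-2, so I'll check recovery with paired pig swabs and treat everything as infectious until inactivation is validated.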